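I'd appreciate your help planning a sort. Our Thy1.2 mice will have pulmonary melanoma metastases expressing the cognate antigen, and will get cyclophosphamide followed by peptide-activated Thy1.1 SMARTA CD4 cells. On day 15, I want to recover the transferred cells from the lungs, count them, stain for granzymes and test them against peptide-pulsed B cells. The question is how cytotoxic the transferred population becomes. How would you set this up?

Build the sort around live Thy1.1-positive cells, and use CD4 only to divide them into two tubes. Many donors in this system are CD4-negative. At about two weeks they express granzymes A and B more frequently than their CD4-positive counterparts, and they kill peptide-loaded B cells better. A conventional CD4 sort would reduce your count and send the better killers to waste.

Before transfer, document purity and CD4 levels. Keep some mice free of donor cells for setting the Thy1.1 gate.

At harvest, use no CD4 enrichment. Measure the split before any stimulation, and test your enzymes for CD4 stripping on digested versus undigested splenocytes. Verify that the negative cells are TCRβ-positive, peptide-responsive and free of CD8, B-cell, NK, myeloid and erythroid markers.

For killing, mix differently labelled B cells bearing cognate or irrelevant peptide 1:1. Add each subset separately at ten effectors per target. After 16 hours, compare the surviving target ratio with wells containing targets alone.

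This won't establish that either subset kills melanoma. Report B-cell killing by subset, alongside counts and granzymes for each subset and all donors.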